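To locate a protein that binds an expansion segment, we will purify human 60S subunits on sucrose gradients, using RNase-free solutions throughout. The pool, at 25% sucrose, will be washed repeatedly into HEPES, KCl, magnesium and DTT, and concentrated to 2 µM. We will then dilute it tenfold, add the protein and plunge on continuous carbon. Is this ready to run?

Nuclease attack on exposed RNA is the obvious fear, but your solutions already allow for it. My concern is that the washes strip away something that has surrounded the particles throughout purification. A leftover solute may be shielding a fragile assembly from membranes and air, and outer parts are the most exposed.

Here that solute is sucrose, and your binding site is an outer part. Free 60S subunits can aggregate and lose peripheral order without sucrose, even on carbon, so you could obtain a sharp core and wrongly decide that the protein has no fixed position. Amend the draft as follows.

1. Replace the washes with one sixfold dilution, using buffer with 9.4% sucrose, to reach 12% sucrose and 90–100 mM KCl.
2. Concentrate to 2 µM.
3. Just before plunging, dilute tenfold, counting the added protein, to leave about 1.2% sucrose.
4. If the segment is weak, repeat with more sucrose before calling it mobile.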